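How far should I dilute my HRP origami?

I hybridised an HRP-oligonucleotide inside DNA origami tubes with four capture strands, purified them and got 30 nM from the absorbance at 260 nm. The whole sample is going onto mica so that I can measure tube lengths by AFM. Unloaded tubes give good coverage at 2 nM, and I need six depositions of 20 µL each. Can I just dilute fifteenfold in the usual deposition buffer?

DNA absorbance counts origami particles, whether or not they hold a working enzyme. That causes trouble when you use the count to predict a reaction rate. Per mole, open HRP tubes at pH 5 can be about fivefold slower than free conjugate with oPD, and slower still with TMB. Yet HRP in well-loaded closed cages can approach ten times the free turnover with ABTS at pH 7.5. Results are mixed and the reason is untested, so anyone planning a colour assay should first measure the rate per origami against free conjugate in their own buffer and substrate.

Your sample, however, is all for AFM length measurements. You need a certain number of tubes on the surface, and that is just what absorbance helps you set. A tube with slow HRP, or none, still appears in the image.

Go ahead with the fifteenfold dilution. Mix 10 µL of stock with 140 µL of deposition buffer to get 150 µL at 2 nM, which covers your 120 µL. Check the coverage on the first scan as usual.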